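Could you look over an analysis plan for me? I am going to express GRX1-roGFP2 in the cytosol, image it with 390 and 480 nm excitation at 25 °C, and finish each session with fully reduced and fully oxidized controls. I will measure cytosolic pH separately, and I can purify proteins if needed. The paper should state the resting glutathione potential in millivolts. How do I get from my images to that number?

Start by measuring your construct's midpoint. Purified GRX1-roGFP2 titrates roughly 10 mV more negative than free roGFP2, so the customary −280 mV could make your result about 10 mV too oxidizing. Whether the shift holds in cells or comes from the titration is unsettled, so this is a workable calibration without a proven gain in accuracy.

Titrate both proteins side by side for 2–3 hours in degassed reduced/oxidized DTT buffers at pH 7.0, taking DTT's standard potential as −323 mV. Convert each 390/480 ratio R using that protein's own endpoints:

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]

Here k is oxidized divided by reduced intensity at 480 nm. Fit the midpoint E°′ from E = E°′ + 12.85 ln[OxD/(1 − OxD)]. If it changes with time, starting redox state or buffer strength, fix the titration first.

Apply the same equations to your images with the cellular endpoints, then subtract 59.16 × (pH − 7) mV. Report your midpoint and pH. If titration falls through, use −290 mV and allow about 10 mV of extra uncertainty.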